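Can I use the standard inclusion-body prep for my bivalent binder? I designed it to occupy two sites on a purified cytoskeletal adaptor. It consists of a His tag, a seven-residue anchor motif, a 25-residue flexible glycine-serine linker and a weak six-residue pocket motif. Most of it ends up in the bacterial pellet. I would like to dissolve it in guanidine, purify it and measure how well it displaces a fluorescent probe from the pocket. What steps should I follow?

The standard prep is a sensible choice. Denaturation can cause lasting trouble when a fragment relies on local structure to present two motifs together. In that case the anchor keeps binding while the weak motif loses its place. Your short motifs are joined by a designed flexible linker, which holds no particular arrangement, so the construct should tolerate guanidine.

1. Dissolve the washed pellet in 6 M guanidine hydrochloride buffered at pH 8, and spin out the debris.

2. Bind the supernatant to nickel resin. Wash with 20 mM imidazole and elute with 250 mM, keeping denaturant present.

3. Dialyze thoroughly into assay buffer, using a membrane with a cutoff low enough to retain such a small construct. Remove any precipitate, confirm the intact mass and measure the soluble concentration.

4. Put two controls through the same procedure, one without the pocket motif and one with a disabled anchor.

5. Titrate your adaptor batch into the probe to obtain its Kd and its free and bound signals. If Kd is around 10 µM, you can run the competition with 1 µM probe and 4 µM adaptor.

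6. Add a dilution series of binder, allow it to equilibrate and convert the readings to bound probe, B. Call the total adaptor P, total probe L and total binder C. Calculate free adaptor as R = Kd × B/(L − B) and bound binder as X = P − B − R. Fit Kc = R × (C − X)/X across the informative part of the curve.

7. Measure overall affinity for the binder and controls in an assay without washes.

A Kc close to the overall dissociation constant, together with weaker binding when the pocket motif is removed, indicates that the design works. If cooperation is poor, look at linker length and motif strength. There is no particular reason to develop a native purification for this construct.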